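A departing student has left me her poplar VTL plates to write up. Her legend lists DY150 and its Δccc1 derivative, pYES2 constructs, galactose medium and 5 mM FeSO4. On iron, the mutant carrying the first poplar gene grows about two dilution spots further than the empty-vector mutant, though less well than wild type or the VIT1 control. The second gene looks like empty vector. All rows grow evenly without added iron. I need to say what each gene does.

A rushed write-up would call both genes failures because neither reaches wild-type growth. My reference should be the empty-vector mutant, and against that the first gene gives partial rescue.

Does the second need another host before I describe it? It would if she had used BY4741, since that background can hide a VTL rescue that DY150 reveals. Her legend says DY150, so she was already working in the strain I would have switched to. The controls separate properly, and the plates without added iron show no general growth defect. I can read the photographs as they stand.

For the first gene, I will write that it partially complements Δccc1, consistent with moving iron out of the cytosol. I cannot tell from growth where that iron goes.

For the second, I will write that it did not complement DY150 Δccc1 at 5 mM FeSO4, without ruling out transport in poplar. The follow-up is the routine one: I will try less iron, then check whether the protein accumulates and where it sits.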